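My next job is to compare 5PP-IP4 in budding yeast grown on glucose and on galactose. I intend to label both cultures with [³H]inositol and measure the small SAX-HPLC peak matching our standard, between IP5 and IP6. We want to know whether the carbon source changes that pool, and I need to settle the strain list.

Wild type alone would only tell me that something elutes in the right place. In human HCT116 cells, removing the IP6 kinases shrinks that peak considerably but leaves material of unknown identity. A minor IP5 peak beside it goes up. Yeast may behave quite differently, so I can't borrow a correction.

The yeast IP6 kinase is Kcs1, which makes a kcs1 deletion my control. I'll grow it on both sugars and check for loss of IP7 and IP8, with IP6 and the major IP5 steady. If those checks fail, I won't trust a subtraction.

I also need labeled 5PP-IP4 and I(2,3,4,5,6)P5 to resolve on our gradient, with a window for each. A broad window could let a rise conceal a fall.

For each sugar, I'll normalize to lipid counts and subtract mutant from wild type. The deletion could itself alter any leftover material, so the difference isn't necessarily all of the 5PP-IP4.

The mutant goes on the list. If its peak disappears, I'll use the whole wild-type peak. If not, I'll compare the IP6K-dependent differences and mark the rest unidentified.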